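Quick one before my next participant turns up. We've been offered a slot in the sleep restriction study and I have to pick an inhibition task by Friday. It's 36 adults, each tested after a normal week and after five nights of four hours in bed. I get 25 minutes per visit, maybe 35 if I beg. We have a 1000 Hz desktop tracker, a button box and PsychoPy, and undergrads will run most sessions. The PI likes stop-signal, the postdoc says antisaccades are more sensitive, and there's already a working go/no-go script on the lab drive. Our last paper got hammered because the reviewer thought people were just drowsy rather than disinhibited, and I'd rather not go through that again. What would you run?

I'd run antisaccades with a prosaccade control, because that gives you the best answer to your reviewer. Drowsiness produces slow or missing responses in both tasks, whereas a quick glance at the target followed by a correction suggests someone who was awake, knew the rule and still failed to inhibit.

This should just fit into 25 minutes, but beg for 35, since sleepy eyes take longer to calibrate.

1. Start with a Karolinska sleepiness rating and a three-minute psychomotor vigilance test as independent measures of drowsiness.
2. Run 60 prosaccades, three blocks of 40 antisaccades, then 60 more prosaccades, with short breaks. Give ten practice trials with feedback before each new task.
3. Use a random 1 to 2 second fixation, then a target 8 to 10 degrees left or right for one second. Require fixation to start each trial, so none begins with the eyes shut.
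4. Counterbalance the sleep conditions, because people improve with practice, and allow at least a week of recovery after restriction. Keep time of day and caffeine rules constant.
5. Preregister direction errors among valid responses as the primary outcome. Exclude latencies under 80 ms from that score, and report misses, eye closures and corrections separately.
6. Error rate mixes reflexive glances, rule lapses and response timing, so also plot accuracy against target-to-saccade time for each sleep condition, pooling participants and keeping the fast responses. A later rise suggests weaker control, and a lower plateau suggests lapses. Reflex-like errors often come at 160 to 250 ms in tasks like this, but timing varies between setups, so check that both curves level off before counting lapses.
7. Check whether the effect survives adjustment for vigilance lapses and prosaccade latency and peak velocity. That won't completely exclude drowsiness, but it makes a much stronger case.

With 36 people you have 80% power for a within-person effect of about dz = 0.5. Sleep loss sometimes affects latency more than errors, so make antisaccade minus prosaccade latency your secondary outcome.

Stop-signal is better if the hypothesis concerns cancelling an action already under way, but lapses can masquerade as slow stopping. I'd use go/no-go only if the undergrads can't calibrate reliably, with about 20% no-go trials and omissions reported separately.

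Have each undergrad run two pilots, including one on someone tired, as drooping lids will be your main source of lost data.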